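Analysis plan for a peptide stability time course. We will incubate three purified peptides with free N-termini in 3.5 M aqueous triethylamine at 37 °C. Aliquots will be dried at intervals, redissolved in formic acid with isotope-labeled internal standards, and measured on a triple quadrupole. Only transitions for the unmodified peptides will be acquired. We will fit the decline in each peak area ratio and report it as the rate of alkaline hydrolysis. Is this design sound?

The design needs amending. Trace acetaldehyde in molar triethylamine adds 26.016 Da to peptides, and the adduct survives workup. Our transitions would miss it and count the lost signal as hydrolysis.

We will monitor that shift, allowing for N-termini and lysines, and run a non-amine base at the same pH. If the adduct matters, we will pretreat the triethylamine with n-propylamine for 20 minutes at room temperature, using 12 μmol per 179 μmol in about 40 μL, before adding 2 nmol peptide. That dose is unproven for these peptides, so we will fit rates only after confirming that the adduct is gone.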